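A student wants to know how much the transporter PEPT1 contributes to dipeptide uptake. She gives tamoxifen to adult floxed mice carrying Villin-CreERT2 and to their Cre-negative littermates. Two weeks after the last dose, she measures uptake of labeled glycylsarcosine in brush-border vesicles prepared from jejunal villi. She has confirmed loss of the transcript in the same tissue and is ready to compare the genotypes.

**When is two weeks too soon after an induced deletion?** It is too soon when lasting cells retain stable protein after the mRNA disappears. Kidney cortex can need around five weeks and its own immunoblot.

**Does that apply to her samples?** It does not. Jejunal villus cells are replaced within days from crypts that this driver also targets, so cells carrying the old PEPT1 have been shed.

**How should she proceed?** She should keep her time point, confirm the knockout with a routine blot, and compare initial uptake per milligram of protein between genotypes.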